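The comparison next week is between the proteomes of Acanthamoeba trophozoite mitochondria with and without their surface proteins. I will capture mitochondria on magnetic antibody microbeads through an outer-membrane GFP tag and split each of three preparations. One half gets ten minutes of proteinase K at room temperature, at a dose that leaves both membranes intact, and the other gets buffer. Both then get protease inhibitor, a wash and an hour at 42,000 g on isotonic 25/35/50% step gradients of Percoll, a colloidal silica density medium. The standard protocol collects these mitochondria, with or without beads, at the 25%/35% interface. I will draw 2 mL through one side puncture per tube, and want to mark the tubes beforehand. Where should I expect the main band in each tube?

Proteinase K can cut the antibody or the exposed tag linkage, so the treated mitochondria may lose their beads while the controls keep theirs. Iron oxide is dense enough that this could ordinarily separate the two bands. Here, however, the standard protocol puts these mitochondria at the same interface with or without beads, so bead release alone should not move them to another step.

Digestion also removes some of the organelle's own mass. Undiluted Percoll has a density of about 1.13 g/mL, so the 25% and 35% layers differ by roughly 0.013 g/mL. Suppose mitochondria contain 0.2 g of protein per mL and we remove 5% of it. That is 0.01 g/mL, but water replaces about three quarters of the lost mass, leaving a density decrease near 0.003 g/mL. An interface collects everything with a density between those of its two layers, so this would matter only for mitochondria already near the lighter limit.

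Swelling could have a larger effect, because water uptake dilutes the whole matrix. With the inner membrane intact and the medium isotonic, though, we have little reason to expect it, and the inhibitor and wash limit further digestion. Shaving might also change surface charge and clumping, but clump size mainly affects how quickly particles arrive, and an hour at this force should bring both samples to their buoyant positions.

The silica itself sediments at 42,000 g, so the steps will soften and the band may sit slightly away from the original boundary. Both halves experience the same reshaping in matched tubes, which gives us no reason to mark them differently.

So far, though, we have treated surface proteins only as mass. Could they also hold something onto the mitochondria? Fragments of other organelles can remain tethered after isolation, and cutting them loose could change the density of what remains. We are told neither how much is attached nor how buoyant it is, so this gives us no forecast.

The outcome has been observed experimentally and could not be calculated from the plan. Brief proteinase K treatment tends to send intact Acanthamoeba mitochondria one step lower, to 35%/50%. Loss of light membranes that act as floats is the suspected cause, but it is unproven, and the evidence for the shift is narrow.

We should mark the buffer tubes at 25%/35% and the protease tubes at 35%/50%, with good confidence in the first position and moderate confidence in the second. Since we have only one puncture, we should run a spare pair beforehand and assay both interfaces for a mitochondrial marker. Because the steps soften, we should also sight each band before drawing.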